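Dear student,

Anyone studying appetite would naturally assume that a rat's pause after eating, divided by the meal's size, measures how satisfying the food was. But that ratio decrees that there is no baseline pause and nothing left from earlier meals. Their effects get charged to the latest meal, flattering the small ones.

Brain spectroscopists estimate the transmitter GABA by fitting a library of signal shapes. Leave out the shape for large molecules, and GABA's can widen, probably swallowing their signal and inflating the estimate, while the fit looks excellent. In each case, something settled in advance appears to distort what is estimated. Now to your plan.

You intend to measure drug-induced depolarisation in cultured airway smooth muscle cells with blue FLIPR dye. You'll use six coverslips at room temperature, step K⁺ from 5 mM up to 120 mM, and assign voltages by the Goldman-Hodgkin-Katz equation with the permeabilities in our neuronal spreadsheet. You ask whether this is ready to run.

You are treating uncertain proportions as known, and a fit can answer a wrong constant only by altering something else. Your permeabilities are the missing baseline or the incomplete library, and the dye's apparent charge takes the consequences. If they give Na⁺ and Cl⁻ too much weight, the fluorescence rise gets attributed to too few millivolts. The dye looks oversensitive, and your drugs look feeble. I can't tell whether that happens in your muscle cells, and no extra fitted term will reliably supply voltages you haven't measured.

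So amend the analysis first. Regress ln(F/F0) on ln K⁺, using only steps above 10 mM and allowing an intercept. This Nernst fit can come within roughly 10% of voltage clamp, but has its own premise, K⁺ dominance, which can fail even in HEK cells. Check either fit's charge against −0.7. A magnitude of 1 or more points to understated responses. One well below 0.6 may mean they're doubled or worse, so in that event patch some cells while imaging before you use the calibration.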